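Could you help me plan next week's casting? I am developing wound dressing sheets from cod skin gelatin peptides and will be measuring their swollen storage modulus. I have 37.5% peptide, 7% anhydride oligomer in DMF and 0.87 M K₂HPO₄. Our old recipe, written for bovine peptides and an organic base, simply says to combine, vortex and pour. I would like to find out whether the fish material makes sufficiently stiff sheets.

Your phosphate stock is concentrated enough that it will probably form a precipitate on contact with the peptide. With oligomer already present, the sheets would set unevenly and make cod gelatin look misleadingly weak. First blend one volume of phosphate thoroughly into four of peptide for at least 30 s, continuing until fully transparent. Then add five volumes of oligomer, vortex for 5 s and pour. Redissolution is not assured for every gelatin, so try a small tube without oligomer beforehand, and cast organic-base cod sheets for comparison.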